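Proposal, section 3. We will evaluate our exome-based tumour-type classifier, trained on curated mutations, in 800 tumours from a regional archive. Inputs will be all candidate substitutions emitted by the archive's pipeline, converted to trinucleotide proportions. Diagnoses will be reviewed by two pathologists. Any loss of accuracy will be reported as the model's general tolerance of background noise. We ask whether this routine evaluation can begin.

Review: Not quite yet. The proposal gives one name, background noise, to a collection of errors whose composition nobody has examined. Errors of equal number need not do equal harm. Those that recur in one form probably steer predictions consistently, and when inputs are expressed as proportions, they also shrink the share of everything real.

The archive's rejected candidates could contain just such a recurring error. If so, the authors would describe a generally fragile model when they had mostly measured one quirk of one pipeline, and they would miss a simple repair.

With whole genomes, a single false substitution in guanine repeats can cause about four-fifths of the loss, so that removing it restores most performance while all other failed calls remain. That figure rests on limited evidence and may not hold for exomes, but it justifies looking for a dominant artefact before assuming diffuse noise.

Please score the same tumours with filtered and unfiltered calls. Compare the 96-class spectra of failed, passing and training calls within tumour types, and look for excesses shared by unrelated cancers. Remove each candidate alone, divide the accuracy regained by the whole gap, and confirm the leader in held-out tumours. If none stands out, try cumulative removal. Report the classifier's working accuracy from fully filtered calls.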